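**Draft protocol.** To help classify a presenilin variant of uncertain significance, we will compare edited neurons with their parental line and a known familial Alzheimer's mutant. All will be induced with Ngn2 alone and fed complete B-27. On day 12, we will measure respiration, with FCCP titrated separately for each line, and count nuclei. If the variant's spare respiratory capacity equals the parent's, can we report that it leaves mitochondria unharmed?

**Comments.** The usual objection, that a poor uncoupler dose flattens the maximum, is met by your separate titrations. More troubling is that a broad claim of harmlessness would rest on one unprovoked state. Traits that need a trigger are scored as absent when the trigger is withheld. Some gut T cells, for example, look incapable of making the immune signal IFN-γ until they receive a priming cue such as IL-23.

Here the cue is probably oxidative stress, which the supplement's antioxidants restrain. Even a damaging presenilin mutation can show normal spare capacity in antioxidant-rich medium, so you might clear the variant wrongly. Amend the protocol as follows.

1. From day 5, make 2% B-27 minus antioxidants the primary condition for all three lines, renewing it every three days.
2. Keep matching wells in complete B-27. Evidence from different laboratories conflicts, so check whether medium matters in your hands.
3. Assay on days 12 and 20. The deficit may need until day 20 with Ngn2 alone, compared with day 12 when miR-9/9* and miR-124 are included.
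4. Treat a negative as inconclusive unless the known mutant falls below the parent, and report any deficit as vulnerability under reduced antioxidant support.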